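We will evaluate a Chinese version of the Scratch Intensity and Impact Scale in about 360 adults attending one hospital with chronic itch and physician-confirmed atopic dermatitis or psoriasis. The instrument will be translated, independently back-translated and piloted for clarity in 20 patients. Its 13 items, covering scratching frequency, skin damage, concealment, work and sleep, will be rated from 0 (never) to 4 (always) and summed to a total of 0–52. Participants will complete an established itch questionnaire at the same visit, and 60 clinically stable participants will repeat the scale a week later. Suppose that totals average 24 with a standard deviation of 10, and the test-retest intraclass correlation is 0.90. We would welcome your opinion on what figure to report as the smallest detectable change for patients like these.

The smallest detectable change follows from the standard error of measurement, which is the standard deviation multiplied by the square root of one minus the reliability. Here that is 10 × √0.10, or 3.16 points. A change involves two measurements, so the 95% threshold is 1.96 × √2 × 3.16, or 8.8 points.

Floor or ceiling effects could undermine this figure, because patients stuck at a limit appear consistent while real changes go unrecorded. However, the mean lies 2.4 standard deviations above zero and 2.8 below the maximum. A rough normal approximation puts about 1% or fewer at either end, far below the 15% usually considered a problem.

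The calculation also assumes that the 60 retested patients have about the same spread as the whole sample. Stable patients from the same clinic should be broadly similar, and a standard deviation of 9 or 11 would move the result by less than one point. Their own standard deviation, used with an absolute-agreement intraclass correlation, covers this.

The figure to report is a smallest detectable change of 8.8 points, or about 9 on the 0–52 scale, for an individual at 95% confidence, with a standard error of measurement of 3.2. A change of 9 or more is unlikely to be measurement error alone in such patients. Whether it matters to the patient is a separate question requiring an anchor-based estimate.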